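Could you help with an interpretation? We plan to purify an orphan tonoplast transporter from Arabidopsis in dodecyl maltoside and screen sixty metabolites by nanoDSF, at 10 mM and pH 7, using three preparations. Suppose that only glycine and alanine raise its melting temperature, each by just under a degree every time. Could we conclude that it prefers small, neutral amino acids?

Your design varies the compound sixty ways and never varies the protein. Some compounds stabilize proteins regardless of what those proteins recognize. They do it reproducibly, their chemical relatives may do it too, and they can lead a screen that lacks the true substrate. Your two hits could be such a pair, in which case you would be assigning the transporter a preference that it doesn't have.

In detergent-purified mitochondrial carriers, glycine and alanine can add roughly 0.5–1°C nonspecifically at only 10 mM. The mechanism is unknown, so for your family this is a suspicion, and the size may differ. Neither three agreeing preparations nor fifty-eight negatives would dispel it.

Choose several transporters from the same family with known, unrelated substrates. Test both hits on them and on your protein at 10 and 50 mM, in matching buffer and detergent, and measure each shift from that protein's own baseline. If yours responds well above the others, proceed to transport assays. If they respond alike, report no convincing candidate and broaden the library.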